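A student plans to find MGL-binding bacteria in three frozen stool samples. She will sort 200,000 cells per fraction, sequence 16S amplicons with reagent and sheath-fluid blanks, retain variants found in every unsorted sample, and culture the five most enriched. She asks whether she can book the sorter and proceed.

Notice that one requirement eliminates candidates before they are examined, using a property that true positives need not have. The resulting mistakes fall on the faintest class. In the same way, demanding large proton currents would probably exclude many valid recordings from very small cells.

Here the faint class consists of organisms too scarce to detect until the sorter concentrates them. She would undercount binders, and might credit MGL with recognising only abundant gut species.

She should also list, unscored, variants missing from the inputs but recurring in positive fractions. Even apparent skin or sewage organisms can bind specifically, whatever their source. After demoting those at similar levels in blanks or negative fractions, she should test pure cultures from both lists, accepting staining only if 100 mM GalNAc and 10 mM EGTA each reduce it.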